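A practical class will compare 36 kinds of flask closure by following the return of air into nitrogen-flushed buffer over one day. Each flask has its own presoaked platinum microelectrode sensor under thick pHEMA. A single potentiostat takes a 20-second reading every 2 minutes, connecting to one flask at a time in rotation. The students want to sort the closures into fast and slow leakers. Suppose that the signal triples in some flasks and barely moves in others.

**Question 1. When does this type of sensor show a rise that is not due to oxygen?**

It does so when the same sensor is pulsed frequently for hours. In air-saturated buffer, a pulse every 2 minutes enlarges the signal by roughly two thirds over a day. Resting the sensor for an hour between pulses largely prevents this.

**Question 2. How often is each sensor pulsed in this class?**

Each is pulsed every 36 × 2 = 72 minutes. The 2-minute figure describes the potentiostat, which spends the rest of each round on other flasks. Whether frequent pulses act by altering the pHEMA or by activating the platinum, no sensor here receives them.

**Question 3. How should the students collect and interpret their data?**

They should keep the planned rotation and treat a tripled signal as real oxygen entry. They plot the magnitude of each flask's current against the times at which that flask was read, then class the closures with steeply rising curves as fast leakers and those with nearly flat curves as slow.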